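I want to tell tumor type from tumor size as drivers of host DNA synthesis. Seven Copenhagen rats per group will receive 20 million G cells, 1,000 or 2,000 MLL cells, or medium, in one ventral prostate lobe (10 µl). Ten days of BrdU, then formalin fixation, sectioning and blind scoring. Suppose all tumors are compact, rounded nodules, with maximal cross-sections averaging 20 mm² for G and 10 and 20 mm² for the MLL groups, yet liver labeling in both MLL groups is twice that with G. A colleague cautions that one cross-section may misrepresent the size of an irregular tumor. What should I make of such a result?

Let's turn the areas into volumes. For rounded nodules, 20 mm² gives roughly 67 mm³ and 10 mm² gives roughly 24 mm³. Your colleague's concern would matter for flat or branching tumors, but we would need an almost threefold relative volume error just to make the smaller MLL tumors equal to G. Compact, rounded shapes leave little room for that.

Next we ask whether final size misrepresents exposure, since BrdU accumulates over ten days. G starts with vastly more cells, while MLL reaches its size late, so the G rats probably carried more tumor for longer. That works against size as the explanation for greater MLL labeling.

We should check the stated G dose, because 20 million cells at roughly 1 to 2 picoliters each occupy 20 to 40 µl and would not fit in 10 µl. That needs correcting in the protocol, although our comparison rests on measured tumor sizes.

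We therefore have twice the labeling with MLL at matched size, and no further increase across an almost threefold range of MLL volume. Tumor type is the better explanation over this range, with type including its growth rate and secreted signals. Size could still matter below this range if the MLL response has already plateaued, and the medium group will tell us whether G has a smaller effect or none.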